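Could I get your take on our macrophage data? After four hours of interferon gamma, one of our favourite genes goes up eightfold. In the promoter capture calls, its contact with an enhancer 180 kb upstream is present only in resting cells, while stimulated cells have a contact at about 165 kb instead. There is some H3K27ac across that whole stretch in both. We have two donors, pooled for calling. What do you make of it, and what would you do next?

My bet is one broad contact present in both conditions, with different fragments scraping past the calling threshold. With HindIII, 15 kb is only about four fragments, and sparse counts often shift calls that far even between good replicates. Induction through an existing contact is common, so eightfold needs no switch.

1. Plot normalised counts across the region for each donor and condition. Overlapping profiles with scores near the cutoff indicate noise, while donor disagreement suggests pooling misled you. Call scatter varies between callers and labs, so call donors separately and check whether 15 kb is typical between their nearest calls, across baits within one condition.
2. Sum counts across the acetylated stretch and compare conditions, using Chicdiff with donors separate, though power will be low.
3. Check quantitative H3K27ac and STAT1 or IRF1 binding for an induced element.

If both donors show a reciprocal shift, confirm it with Capture-C in three or more donors, then test each site by CRISPRi. Until then, report one contacted enhancer region.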